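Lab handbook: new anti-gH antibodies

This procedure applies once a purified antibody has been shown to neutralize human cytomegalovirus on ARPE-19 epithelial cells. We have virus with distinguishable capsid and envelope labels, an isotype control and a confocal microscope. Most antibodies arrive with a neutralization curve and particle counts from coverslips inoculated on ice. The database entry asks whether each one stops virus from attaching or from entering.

1. Pretreat virus with buffer, isotype or a neutralizing antibody dose for two hours at 37°C. Use these mixtures for binding and infectivity so that results are comparable.
2. Bind one portion on ice for 60–90 minutes, wash and fix. This may measure only tethering, so unchanged counts cannot establish normal attachment.
3. Always apply another portion directly at 37°C, because retention there can fall by half despite normal cold counts. After 20 minutes, substitute medium with the same treatment, and fix 100 minutes later.
4. Count every particle without protease stripping, since surface and internal virus both attached. Treated divided by control gives A.
5. Score the fraction of capsids lacking envelope to distinguish entry from retention. Treated divided by control gives P.
6. Record reduced cold binding as impaired initial attachment, and low A with normal cold binding as probably impaired stable attachment. Low P supports a penetration block, and both defects may occur. Infection far below A × P leaves something unexplained.

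Evidence for the temperature effect is slim. Check early time points, because degradation also lowers A.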